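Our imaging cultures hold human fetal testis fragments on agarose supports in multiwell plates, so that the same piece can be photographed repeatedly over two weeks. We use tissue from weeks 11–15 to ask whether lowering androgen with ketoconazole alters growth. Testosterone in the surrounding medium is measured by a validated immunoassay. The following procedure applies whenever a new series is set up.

The usual instinct is to support every well with hCG, but this can erase the testosterone difference between treated and control fragments. The images would then say nothing about deficiency.

1. Fill wells with serum-supplemented medium lacking hCG and LH. Even second-trimester tissue supplies enough testosterone unaided.
2. Give sibling fragments vehicle or 1 µM ketoconazole, each with 0.1% DMSO, so that donor and solvent are matched.
3. Put 1 IU/mL hCG in its own wells. These show whether the tissue can be stimulated.
4. Harvest and replace the medium every second day, making one 14-day pool per well. Confirm that controls read comfortably within the assay's range, because larger volumes dilute the hormone.
5. Compute the percentage decrease as 100 × (1 − treated/average of that fetus's vehicle wells). Establish a decrease at each age before scoring images, since they are informative only if androgen fell.
6. On first use, repeat the vehicle and drug pair with hCG added. Masking rests on little evidence and other groups' findings conflict, so check how this format behaves.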